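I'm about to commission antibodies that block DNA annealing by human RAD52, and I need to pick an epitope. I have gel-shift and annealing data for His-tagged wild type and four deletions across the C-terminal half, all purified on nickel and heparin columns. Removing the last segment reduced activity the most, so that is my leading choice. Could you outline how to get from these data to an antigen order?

Before ordering, establish whether that segment participates in annealing. Deleting it can shift RAD52 from open toward closed rings, which can anneal poorly and have about a tenth of the ssDNA affinity. Your ranking might reflect assembly, which an antibody added later may leave untouched.

1. Profile all five proteins on Resource S with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 plus reductant. Reports conflict on whether both forms occur, so your own profiles must decide.

2. Assign peaks using electron microscopy class averages. Expect open rings first, although your tag and deletions will move the peaks.

3. Where both occur, record their proportions, then separate them with a five-column-volume salt hold at the first peak. Gel-filter the pools individually.

4. Rebuild your ranking from matching forms, ideally open, at equal ring concentrations. Anneal 70-mers at about 0.3 nM with magnesium, with and without RPA, titrating from below one ring per strand.

Favor a segment whose deletion still impairs open rings, and test its binding to DNA or RPA directly. If the terminal deletion recovers, your present data no longer justify that epitope.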